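Arginine carrying two hydroxyl groups can vanish from a tube that contains no enzyme at all. It probably decays to forms with one hydroxyl, so if you analyse an enzyme's products late, you may mistake the debris for a step in the pathway.

Something similar happens in cell culture medium. Add keto isoleucine, a relative of an amino acid, and the vitamin riboflavin can dwindle before any cells arrive, by an unknown route. Both mixtures go on changing after the label is written.

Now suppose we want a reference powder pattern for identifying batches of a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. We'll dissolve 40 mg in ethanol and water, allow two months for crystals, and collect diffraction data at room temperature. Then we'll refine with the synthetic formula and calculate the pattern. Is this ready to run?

Notice that the formula describes the compound before a long stay in solution. Given time, even a sluggish reaction replaces starting material with product. Our vial is the waiting medium, the salt is the vitamin, and the crystal, like that misleading arginine product, may have arisen afterwards. We could end up rejecting good batches for failing to match a different substance.

You couldn't deduce which group changes, so I'll tell you. Over weeks in aqueous ethanol, this salt's CF₃ can become a carboxylic acid. The evidence is slim and the rate unknown, so add two checks. Compare the mother liquor, washed crystals and original solid by high-resolution negative electrospray mass spectrometry, looking for a loss of 23.998 Da. Then, before modelling any disorder, omit the fluorines and inspect the difference map. If two peaks lie about 123° apart around a planar carbon, refine them as oxygens, and try growing your reference quickly from fresh salt in dry solvent.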